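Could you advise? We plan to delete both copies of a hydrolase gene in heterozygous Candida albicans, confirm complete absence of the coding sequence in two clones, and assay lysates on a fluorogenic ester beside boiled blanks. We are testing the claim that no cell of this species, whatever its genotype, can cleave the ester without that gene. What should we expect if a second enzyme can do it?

You'll be assaying cells that survived a deletion, and survivors may carry changes that soften the loss. Library yeast knockouts can withstand drugs that kill fresh ones, probably for that reason. Candida nulls can similarly all have lost heterozygosity over much of a chromosome, which misleads you when you take them to represent their parent.

Your claim, however, covers every genotype, so an active null refutes it whatever else has become homozygous. Go ahead with the PCR-confirmed clones. If they express a second enzyme, expect fluorescence above the blanks, and report that cleavage can occur without the gene.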